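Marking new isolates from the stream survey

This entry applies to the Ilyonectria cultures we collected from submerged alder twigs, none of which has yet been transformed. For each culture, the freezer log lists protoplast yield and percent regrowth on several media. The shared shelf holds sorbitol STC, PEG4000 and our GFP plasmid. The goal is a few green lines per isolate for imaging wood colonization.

1. Make fresh STC with 200 g/L mannitol, 50 mM calcium chloride and 50 mM Tris-HCl (pH 8.0). Sorbitol or sucrose can nearly fail in this genus, even where regrowth is best.
2. Warm it until clear, because this much mannitol barely dissolves.
3. Use it for both the protoplast suspension and 40% PEG4000, since much weaker or stronger PEG can erase the benefit.
4. Verify each isolate with all three sugars at 20%, 40% and 60% PEG in triplicate, because supporting evidence is slim. Judge by transformants on identical plates, as the logged regrowth can mislead.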